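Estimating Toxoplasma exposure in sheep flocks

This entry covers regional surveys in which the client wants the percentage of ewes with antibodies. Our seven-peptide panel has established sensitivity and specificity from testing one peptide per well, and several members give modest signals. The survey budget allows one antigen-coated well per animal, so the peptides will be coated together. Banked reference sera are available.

Most people would pool all seven and correct the positive fraction using the existing sensitivity. That risks underestimating exposure. Pooled peptides typically signal below a serum's best peptide, even with surplus antigen, probably because fewer antibodies bind with both arms.

1. Divide the saturating coating total equally among the strong peptides only, because moderate panels can lose twenty or more points of sensitivity.
2. Test the pool beside its members using identical sera and reagents, including weak positives. Experience with small pools varies among laboratories.
3. Subtract each serum's no-peptide background and derive a new cutoff from negatives, because pooling can raise it.
4. Accept another peptide only if total detections rise at matched specificity, since it dilutes the rest.
5. Measure the final pool's sensitivity and specificity on independent, representative sera, alongside separate wells and the best single peptide. This step matters most, because the old figures describe a different assay.
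6. Calculate prevalence as (positive fraction + specificity − 1)/(sensitivity + specificity − 1), using the pool's values. Include their uncertainty in the reported interval, since both are estimates.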